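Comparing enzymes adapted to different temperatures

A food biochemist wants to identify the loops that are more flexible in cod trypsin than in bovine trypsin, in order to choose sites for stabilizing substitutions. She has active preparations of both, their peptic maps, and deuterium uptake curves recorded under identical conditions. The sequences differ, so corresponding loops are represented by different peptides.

Different peptides lose different amounts of label during analysis, so this comparison requires fully deuterated standards. Simply unfolding each trypsin is risky. A protease may digest itself even in strong denaturant, and loops containing lysine or arginine would then drop out of the ranking.

Divide each enzyme into two portions. Saturate one with a tight-binding active-site inhibitor while it is folded, and confirm that activity is gone. Add only solvent to the other. Incubate both with reductant in 6 M deuterated guanidine for about three hours at 25 °C, matching the samples' deuterium fraction and subsequent processing.

Percent uptake is 100 × (m − m0)/(mFD − m0), using the labeled, undeuterated and fully deuterated centroids. The inhibited portion provides mFD for cleavable peptides. The untreated portion provides it for any surviving catalytic peptide, which covalent inhibition can conceal. Rank only loops with usable standards.

Support for this precaution is qualitative and comes from another protease. Self-cleavage is indicated here if peptides containing lysine or arginine weaken only in the untreated portion.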